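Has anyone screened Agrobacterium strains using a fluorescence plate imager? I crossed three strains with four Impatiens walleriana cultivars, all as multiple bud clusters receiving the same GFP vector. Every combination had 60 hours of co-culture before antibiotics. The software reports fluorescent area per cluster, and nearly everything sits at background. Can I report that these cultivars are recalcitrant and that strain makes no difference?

Best answer: That report would blame the cultivars for a failure your shared schedule probably caused. Sixty hours leaves this tissue with little or no expression, whether a camera or a person scores it. With every combination at the floor, strain differences cannot show. These clusters usually need six or seven days with the bacteria.

Rerun the screen around a six-day co-culture at 24°C in darkness. Lay drained clusters, ten to a 100 mm dish, on filter paper given just 40 µL or so of inoculation medium. Leave out the agar. The low moisture curbs bacterial growth for up to ten days, which makes the long incubation practical.

The best duration is not established across strains and cultivars. Before ranking them, compare days three, five, six, seven and nine with four dishes each, and repeat. Image everything at an equal interval from inoculation, set the threshold with uninoculated tissue, and report the percentage of inoculated clusters that are positive, alongside browning and overgrowth. Pick the earliest transfer that approaches maximum expression and still regenerates well.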